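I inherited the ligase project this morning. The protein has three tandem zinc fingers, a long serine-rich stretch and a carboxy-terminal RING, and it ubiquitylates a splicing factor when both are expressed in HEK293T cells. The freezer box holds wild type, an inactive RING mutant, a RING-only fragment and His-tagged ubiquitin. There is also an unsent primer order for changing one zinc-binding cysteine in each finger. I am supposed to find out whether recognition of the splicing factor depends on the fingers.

What would a blank lane from the cysteine mutant tell me? Fingers without zinc will probably unfold, and they could then hamper the rest of the protein. I might call them essential when they aren't. Failure of the RING fragment would be no clearer, since it also lacks the serine-rich stretch, which could carry a binding site.

So I need a protein missing all three fingers and nothing else. I'll take the boundaries from the predicted fold and preserve the whole serine-rich stretch.

I'll compare it with wild type, inactive RING and empty vector, the last two showing what endogenous ligases contribute. Co-immunoprecipitation will report binding, while a separate denaturing His pulldown, probed for the splicing factor, will report modification. Input blots must show similar ligase levels.

Should both activities survive, I can call the fingers unnecessary for this substrate under overexpression. Should either vanish, I'll move the junction and check self-ubiquitylation before believing it. The primer order can wait, and any later substitutions should target exposed contact residues.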